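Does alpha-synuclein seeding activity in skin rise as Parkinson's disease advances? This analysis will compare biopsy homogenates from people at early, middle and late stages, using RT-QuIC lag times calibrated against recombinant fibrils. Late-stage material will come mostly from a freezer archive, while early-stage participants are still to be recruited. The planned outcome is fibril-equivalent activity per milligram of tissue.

Reading everything against fresh water standards could confuse handling with stage. Freezing and thawing shortens the lags of water-diluted recombinant fibrils in one RT-QuIC system, particularly at low concentrations. Whether skin seeds respond likewise needs checking.

All homogenates will therefore share a buffer, tissue concentration and number of thaws, with new material frozen to match the archive. Standards will be made in seed-negative skin homogenate and handled identically.

Beforehand, we will split 50 pM and 50 nM (final) standards and some new positive homogenates, freeze half of each once, and compare triplicates on one plate with unseeded controls. Differences beyond replicate scatter will be confirmed on another day. If standards shift, we will dilute them all fresh.

Spinal fluid from different donors can move lags by hours, so skin warrants a donor check too. We will spike one low dose into several negative donors' homogenates beside buffer, running until the slowest responds. That reveals donor variation without correcting it.

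The primary comparison will report approximate activities and include only specimens with matching freezing histories.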